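Does being the right length make an RNA an antiviral silencing RNA? In material infected with the virus LCMV, it need not. Other viral fragments, probably from messenger RNA ends, reach the same length and swell the count. An extra G at their starting end gives them away. A size category can hold several kinds of molecule, which separate only when another property is read.

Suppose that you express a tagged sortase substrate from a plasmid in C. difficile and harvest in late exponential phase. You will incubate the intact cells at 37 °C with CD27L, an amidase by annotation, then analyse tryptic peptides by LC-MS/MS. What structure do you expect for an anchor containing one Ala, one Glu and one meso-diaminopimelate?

Composition fixes a molecule's size but leaves its order open, so a familiar arrangement is easily accepted in place of an unfamiliar one. Match the parts:

- The RNA length window corresponds to an added mass of 372.164 Da.
- The silencing RNA corresponds to the predicted tripeptide, beginning with L-Ala.
- The stray fragment corresponds to a tetrapeptide that has lost L-Ala.
- Inspecting the RNA's end corresponds to fragmenting the stem.

Reading mass alone would wrongly confirm the predicted cut. The match has one limit: stray RNAs are set aside, whereas the unexpected stem is the very anchor you want.

Expect D-Glu first and alanine at the C terminus. This comes from limited observation of this preparation, and it is unknown whether CD27L or a cellular enzyme removes L-Ala. Put trimmed stems in your search, and look for loss of 129.043 Da leaving y ions shifted by 243.122 Da, along with loss of 89.048 Da. Until several such ions agree, draw the alanine last and mark the order provisional.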